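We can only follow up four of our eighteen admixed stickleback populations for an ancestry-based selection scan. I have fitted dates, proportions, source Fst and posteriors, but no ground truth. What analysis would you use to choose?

I would simulate each population and rank them by power to detect selection, since posteriors can be confidently wrong.

1. Build admixed genomes from haplotypes withheld from your reference panels, matching each population's fitted date, proportion, sample size and marker density, with a stickleback recombination map.
2. Use SLiM to include drift and selected loci, trying coefficients of 0.01 to 0.1 with about 100 replicates each.
3. Run your actual pipeline, measuring correlation between true and inferred ancestry dosage, and power at a threshold set by neutral replicates.
4. Repeat with dates halved and doubled, and with mismatched references.

Choose four that stay near the top, preferably from independent watersheds. If time is short, shortlist on expected r² from your posteriors, proportions between 20 and 80%, and enough generations for selection to act.

Don't rank on source Fst, since even distant sources are hard to separate if each panel is equally related to both. With comparable panels, Rst is a better, though rough, guide: average (Fa − Fb)² / (0.5 × (Fa + Fb)) over panels, where Fa and Fb are a panel's Fst to each source. Low values flag possibly overconfident fits.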